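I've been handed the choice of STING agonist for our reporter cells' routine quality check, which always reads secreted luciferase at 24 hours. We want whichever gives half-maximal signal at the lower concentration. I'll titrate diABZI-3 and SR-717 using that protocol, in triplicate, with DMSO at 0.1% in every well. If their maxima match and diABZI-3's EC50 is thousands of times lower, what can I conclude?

Solvent is the usual worry with such different doses, but it's equal throughout. More interesting is that I'm comparing unlike compounds at one setting, which can favour one of them. With an accumulating signal, a slower agonist gains ground as the hours pass, so this gap could well be much narrower at 8 hours.

That would mislead me only if I carried the ratio to another time or treated it as intrinsic to the compounds. But our check always ends at 24 hours, in these very cells. Whatever advantage that duration gives diABZI-3 in my comparison, it will give in use.

I could conclude that diABZI-3 meets our requirement at a far lower concentration. I'll run the single endpoint as planned and enter the winner's 24-hour EC50 in the protocol.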